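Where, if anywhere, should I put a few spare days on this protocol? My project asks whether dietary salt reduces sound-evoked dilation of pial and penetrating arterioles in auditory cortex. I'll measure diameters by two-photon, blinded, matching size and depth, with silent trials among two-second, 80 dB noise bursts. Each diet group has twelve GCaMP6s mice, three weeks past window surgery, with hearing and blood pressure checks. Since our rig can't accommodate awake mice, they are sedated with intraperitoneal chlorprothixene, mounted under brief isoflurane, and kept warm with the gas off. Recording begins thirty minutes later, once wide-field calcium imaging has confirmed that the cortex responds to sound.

The outcome is a change in arteriole diameter, yet the test that permits recording to begin is a neuronal calcium response. Those can come apart, and the sedative gives me a specific reason to think they might. Chlorprothixene blocks α1-adrenergic, serotonin, dopamine, histamine and muscarinic receptors, several of which help set vascular tone or shape evoked dilation. It can also lower blood pressure, prompting cerebral arterioles to widen at rest. The cortex could therefore respond clearly to sound while its vessels barely dilate, or even constrict, though labs have reported mixed results on whether the drug impairs dilation.

Giving both groups the same drug does not solve this. If the control response is already near zero, salt has nothing to reduce, and twelve mice per group would yield an uninterpretable null. Blood pressure checks could reveal hypotension but would not establish that neurovascular coupling is intact. I don't know that the response will be lost at this dose, only that nothing described shows it survives.

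Isoflurane is also a vasodilator, but brief exposure followed by thirty minutes off gas makes it the smaller concern, whereas chlorprothixene will still be acting. Three weeks is reasonable recovery from window surgery. Hearing checks address unequal sensitivity to the stimulus, silent trials account for spontaneous fluctuations, and blinding and matching protect the diameter comparison. A two-second burst at 80 dB should be an adequate stimulus. I see little to gain from spending the days on those points.

I would put them into a pilot in three or four windowed, normal-diet mice, using the exact sedation and timing planned, and ask whether pial and penetrating arterioles dilate reproducibly above the silent trials in calcium-responsive cortex. If the dilation is large enough for a partial reduction to be measurable, I would proceed unchanged and report the result as applying under sedation. If it is weak, absent or reversed, I would replace chlorprothixene with another regimen the rig allows, such as low-dose medetomidine, and require a clear dilation under that regimen before imaging the diet groups.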